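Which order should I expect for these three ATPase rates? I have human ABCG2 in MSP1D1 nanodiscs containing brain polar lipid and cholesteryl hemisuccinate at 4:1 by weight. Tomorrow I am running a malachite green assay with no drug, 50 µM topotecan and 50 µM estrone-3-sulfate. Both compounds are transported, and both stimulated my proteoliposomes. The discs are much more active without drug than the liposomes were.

The usual guess is that both substrates stimulate, or that neither does because the enzyme is already at full speed. Both guesses overlook that a loaded transporter can be slower than an empty one. Expect **estrone-3-sulfate > no drug > topotecan**.

Use v = (1 − f) × v_empty + f × v_loaded, where f is the drug-bound fraction. Your discs lift v_empty above topotecan's loaded rate, but leave it below estrone-3-sulfate's. Topotecan probably slows the transporter's closure. Few data support this ordering, so confirm it with concentration series and a fresh reconstitution.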